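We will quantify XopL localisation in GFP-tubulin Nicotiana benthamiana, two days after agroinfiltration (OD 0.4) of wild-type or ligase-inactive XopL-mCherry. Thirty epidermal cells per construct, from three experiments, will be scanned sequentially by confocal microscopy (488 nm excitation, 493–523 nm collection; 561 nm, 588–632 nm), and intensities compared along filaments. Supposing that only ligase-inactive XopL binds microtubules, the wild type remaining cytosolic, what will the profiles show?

I picture a pavement cell two days after infiltration. It has been accumulating XopL-mCherry, and its vacuole presses the cytoplasm into a thin layer against the cortical microtubules. An inactive XopL molecule diffusing there repeatedly binds the lattice and becomes concentrated on it, while a wild-type molecule keeps moving through the cytosol. Cutting and mounting the leaf should change little over a few minutes, so I expect that distribution to persist during imaging.

Could I get red filaments without XopL binding? GFP has an emission tail, but it is barely excited at 561 nm, and sequential scanning means the 488 nm laser is off while red is collected. Leakage would have to rival the mCherry signal, and here it should be negligible. Nor is mCherry likely to stick, since it is monomeric and has no appreciable microtubule affinity. Both constructs also share the tag and the GFP background, so either artefact should affect the wild type too.

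I also wonder whether a cell living with an active ligase still has microtubules to measure. Wild-type XopL can eventually damage the tissue, but that would have to erase the array or collapse the cells to defeat this comparison. At two days I expect usable cells, and the GFP channel shows directly whether their filaments are intact.

So I expect ligase-inactive XopL-mCherry to track GFP-tubulin, staying above the neighbouring cytosol along each filament and brightening at bundles. Wherever a line crosses a microtubule, the red and green peaks should coincide. Wild-type XopL should give a fairly flat or broadly undulating red profile that does not follow the green peaks. It will still be present at microtubule positions, because cytosol surrounds them, but its on-filament to adjacent-cytosol ratio should be near one, while the mutant's should be clearly higher, with a stronger red–green correlation.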